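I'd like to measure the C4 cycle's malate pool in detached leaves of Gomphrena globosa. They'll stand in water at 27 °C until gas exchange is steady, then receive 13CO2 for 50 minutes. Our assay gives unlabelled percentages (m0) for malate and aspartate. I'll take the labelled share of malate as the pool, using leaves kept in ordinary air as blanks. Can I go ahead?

Your calculation turns the whole disappearance of something, here unlabelled malate, into a measure of one process. Anything else that makes it disappear gets added to the answer. Microbiologists face this when they estimate polysaccharide from the Congo red removed from a culture's liquid: gentamicin can precipitate the dye, and that loss passes for binding.

Over 50 minutes, label probably reaches malate with no role in photosynthesis, so you could overestimate the cycle's pool. Your blanks receive no tracer and cannot show this. The evidence comes from grasses and isn't consistent across laboratories, so the excess in Gomphrena might be substantial or negligible.

Keep the long samples as an upper bound, but add replicates quenched at 0, 5, 10 and 20 s before going ahead. Also follow aspartate for two minutes. Its m0 should fall in one phase to below 10–20% if it is to represent the active pool. Then fit a line to malate m0 against aspartate m0, with one point for each 0–20 s sample. The active percentage is 100 minus the intercept, so an intercept of 85 would mean 15%. Check that against your 50-minute figure from the same run.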